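Using cadmium as a positive control for TMEM16A calcium-site mutants

When a calcium-binding-site mutant gives no current in an inside-out patch, the natural test for working channels is very high calcium, or another potent activator such as strontium. In mouse TMEM16A expressed in HEK 293 cells and recorded at +60 mV, these controls can make functional channels look absent. Cadmium, about a thousandfold weaker than calcium on wildtype, reveals them.

D734R gives no current in 10 mM Ca²⁺, and D734A, D734C and D734R give none in 10 mM Sr²⁺. Millimolar Cd²⁺ robustly opens all three, so it needs no introduced cysteine. These channels reach the membrane and can open. They are silent because their activation by calcium or strontium is impaired.

Substitutions at E698, E701, E730 and D734 shift the cadmium EC50 much less than the calcium or strontium EC50. E698R and E701R lose a thousandfold or more in sensitivity to calcium and strontium, while cadmium generally keeps working at millimolar concentrations across these sites.

The reason isn't established. Cadmium, a softer ion that often needs only about four ligands rather than six or more, may tolerate losing one acidic side chain, or it may act at a separate low-affinity site. A cadmium response therefore doesn't show that the calcium site is intact, or whether the defect lies in binding or gating.

Prepare 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2, without EGTA or other chelators, and apply it to the cytoplasmic face at +60 mV. Millimolar concentrations are needed, as 100 µM activates even wildtype poorly. Don't assume that the current is maximal, because some mutants also lose cadmium sensitivity and remain unsaturated at 10 mM.

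Check that the cadmium current washes out and is absent from untransfected patches. Silence in both calcium and cadmium is inconclusive.

Cadmium's relative tolerance holds for single substitutions at these four residues, and its ability to open otherwise silent channels is established at D734. Don't assume that it extends to multiple mutations, other recording conditions or other channels, some of which cadmium blocks. In similar systems, start with cadmium and confirm that it opens wildtype. High calcium remains an adequate control for most single mutants, including D734A, E698R and E701R, and calcium is still far more potent than cadmium on mild ones such as E698D, E701D and E650R.

When a TMEM16A calcium-site mutant stays silent in high calcium or strontium, apply 10 mM cadmium before drawing any conclusion about whether working channels are present.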